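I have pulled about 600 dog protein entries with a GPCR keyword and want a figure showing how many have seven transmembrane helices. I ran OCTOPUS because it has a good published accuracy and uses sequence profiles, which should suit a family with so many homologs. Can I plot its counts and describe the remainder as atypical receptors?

Not yet. General benchmarks remove redundant sequences, whereas your family repeats similar ones, so one weakness can recur hundreds of times. A well-rated tool can miscount half a family, and neither profiles nor a famous fold protects you.

For a descriptive figure, use curated annotations, noting that many are themselves predictions. They also help reveal nonmembers admitted by your keyword.

If you need your own calls, remove signal peptides and constrain the new N-termini to be non-cytosolic. Then, most importantly, run several predictors with different algorithms and score each on well-characterized receptors from every large subfamily.

Combine them residue by residue, weighting each predictor by its per-protein accuracy, from 0 to 1, and experimental topology by about 20. A label's support is the weight behind it divided by the total weight. Use those supports to constrain a topology hidden Markov model, and inspect any count other than seven before calling it atypical.

Labs have had mixed results, with tool rankings reversing even among GPCRs, so check with your own sequences and software versions.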